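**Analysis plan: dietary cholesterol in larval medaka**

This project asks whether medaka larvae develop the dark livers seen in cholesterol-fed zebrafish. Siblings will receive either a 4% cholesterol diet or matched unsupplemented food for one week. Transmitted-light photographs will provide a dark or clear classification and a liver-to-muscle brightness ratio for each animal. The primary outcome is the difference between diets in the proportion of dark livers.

The provisional endpoint will follow 48 hours without food in both groups. In zebrafish larvae, opacity becomes consistent over two fasting days, and scoring after one day or none overlooks roughly a quarter to a third of responders. That evidence is sparse and may not transfer to medaka. A pilot will therefore image individually housed larvae at 0, 24 and 48 hours, and the interval that best separates the diets, with controls still clear, will be fixed beforehand. Oil Red O will verify lipid, and results will state the fast's length.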